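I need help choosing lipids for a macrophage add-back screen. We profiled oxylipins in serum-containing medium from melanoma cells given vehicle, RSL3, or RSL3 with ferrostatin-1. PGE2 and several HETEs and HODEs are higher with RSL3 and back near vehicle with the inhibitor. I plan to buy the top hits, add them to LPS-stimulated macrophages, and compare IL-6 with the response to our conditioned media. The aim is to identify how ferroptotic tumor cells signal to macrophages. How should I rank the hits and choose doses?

Hold the order until you have repeated the profiling with two more conditions, because your current hits can arise in two misleading ways. Ferrostatin-1 can depress normal prostaglandin production, making a continuing response to RSL3 look abolished. Also, healthy cells consume oxylipins from serum. A lipid can therefore rise when they die and fall when they are rescued without ever being secreted.

1. Prepare vehicle (V), RSL3 (I), inhibitor-only (F), combined treatment (IF) and cell-free medium (M) side by side in independent repeats. Use one serum lot and one incubation time, and record cell numbers and death.

2. Keep as released candidates only the lipids for which I is above both V and M. Be prepared to lose many of your hits here.

3. Check that F is above the quantification limit, then compare it with V. Do not assume the size of basal suppression in melanoma cells. If it is negligible, your original reading of the rescue holds.

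4. Test the RSL3-by-inhibitor interaction by two-way ANOVA on log concentrations. Prioritize lipids whose IF/F is near one and clearly below I/V. When the ratios are alike, ferroptosis dependence remains undecided. Tabulate confidence intervals and absolute levels.

5. Confirm the shortlist with a different inducer and with FSP1 overexpression, compared with its own uninduced baseline. Assay the lipids, as Ptgs2 mRNA cannot show secretion. Neither rescue separates peroxidation from death.

6. Center each dose series on the concentration in I, adjusted for the dilution used in your transfers.

7. Transfer all five media to the macrophages. Medium from cells given only ferrostatin-1 can enhance stimulated IL-6, so judge IF against F here too. Otherwise you might credit a missing ferroptotic signal for an effect that needs no induction.

Before calling a signal unique to ferroptosis, compare other forms of death using TNF-free triggers, since TNF can itself raise PGE2.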